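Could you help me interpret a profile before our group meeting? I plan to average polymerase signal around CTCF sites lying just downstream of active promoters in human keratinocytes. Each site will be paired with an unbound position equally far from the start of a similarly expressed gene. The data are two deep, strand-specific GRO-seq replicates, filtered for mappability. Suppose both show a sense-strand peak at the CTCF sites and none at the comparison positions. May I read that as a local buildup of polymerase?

Yes. Such a peak would need a different reading if it came from polymerase II ChIP-seq. ChIP samples its starting chromatin, and in human and mouse cells, intronic CTCF sites downstream of exons are already over-represented in that material. Comparing them only with unbound positions produces an apparent pause.

Your reads, however, come from nascent RNA made by engaged polymerases. You are not sampling fragmented chromatin DNA, so there is no reason to divide by a chromatin input. A sense-strand GRO-seq peak is the very evidence you would seek to check a ChIP bump.

Go ahead with your comparison. Orient every window in the direction of transcription, keep the strands apart, and scale each library for depth. Plot the CTCF sites and their partners for each replicate, and check that a handful of genes does not dominate the mean. If the peak holds, report that engaged polymerase accumulates at these positions, consistent with pausing, and leave the question of whether CTCF causes it to a perturbation experiment.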